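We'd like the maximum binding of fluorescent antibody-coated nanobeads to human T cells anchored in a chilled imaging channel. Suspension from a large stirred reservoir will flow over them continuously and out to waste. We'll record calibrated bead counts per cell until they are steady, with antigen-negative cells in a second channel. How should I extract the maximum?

Reading a limit from a flattening curve is risky when the reagent's best binders could be exhausted. In a tube, that may explain why nanobead loading can stall near half of capacity.

Exhaustion requires a supply that isn't renewed, however. Your cells continually meet unused suspension, so good binders keep arriving, and their disappearance cannot account for a plateau.

The ordinary analysis will serve. Subtract the antigen-negative trace, fit b(t) = A(1 − exp(−kt)), and confirm that the fit follows the data. Report A as the maximum on the exposed surface of the anchored cells, stating the bead concentration and flow rate.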